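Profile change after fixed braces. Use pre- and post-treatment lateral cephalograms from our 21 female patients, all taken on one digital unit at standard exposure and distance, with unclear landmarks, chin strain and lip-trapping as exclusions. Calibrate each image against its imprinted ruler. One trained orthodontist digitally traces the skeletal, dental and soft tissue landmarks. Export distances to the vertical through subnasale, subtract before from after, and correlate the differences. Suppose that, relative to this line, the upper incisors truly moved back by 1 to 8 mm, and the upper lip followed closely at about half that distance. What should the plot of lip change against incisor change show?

I'll follow a millimetre of movement from patient to plot. The radiograph magnifies it, but ruler calibration restores the scale for these near-midline structures. Lip posture could disguise it, though excluding strain and trapping removes the main offenders. Measuring from subnasale leaves out any movement shared with that point, but the supposed changes are already relative to this line, so nothing of interest is lost.

Tracing is where I could gain movement that never happened. If placement varies by roughly 0.3 to 0.5 mm per image, subtraction gives about 0.4 to 0.7 mm of error per change. Incisor movements spread across 1 to 8 mm have a standard deviation of roughly 2 mm, so that error would flatten the slope by only about 5 to 10 percent. Misplacing subnasale shifts both measurements together, nudging the slope slightly upward. To obscure the relationship, errors would need to exceed about a millimetre per tracing, which is unlikely with clear landmarks and one trained operator.

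I expect a clear, roughly straight, positive relationship with a slope near 0.5 and modest scatter. With forward counted as positive, both changes will be negative, running from about −1 mm incisor and −0.5 mm lip to about −8 mm and −4 mm.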